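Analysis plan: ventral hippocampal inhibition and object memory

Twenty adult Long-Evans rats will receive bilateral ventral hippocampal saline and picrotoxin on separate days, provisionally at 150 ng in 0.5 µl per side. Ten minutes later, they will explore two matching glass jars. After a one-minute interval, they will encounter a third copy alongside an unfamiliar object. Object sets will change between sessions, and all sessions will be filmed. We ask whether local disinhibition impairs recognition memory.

Dose selection. Comparing preference alone could mistake drug side effects for amnesia. Despite its subconvulsive label, this dose can elicit seizure-related signs in a majority of rats and lower sample exploration without aversive stress. Both problems can persist at 100 ng. Because the evidence is narrow and laboratories disagree, we will pilot in our own colony and reduce the dose whenever signs appear.

Observation. Each rat will be watched from infusion to the end of testing, covering the 5–30 minutes in which signs emerge. We will tabulate wet dog shakes, facial twitching, wild running, clonic movements and loss of posture for all infused animals. Without electrophysiology, nonconvulsive seizures will remain possible.

Exclusions. A convulsive seizure, or exploration below 5 seconds in either phase, will exclude a rat. These rules retain mildly affected animals, so we will also plot each rat's deficit against its count of signs.

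Exposure. Paired comparisons will assess sample exploration and line crossings. Thirty seconds of sampling will serve as a rough benchmark, but any treatment difference will count as a confound even above it.

Recognition. We will compare the discrimination index, (novel − familiar)/(novel + familiar), directly between treatments. Raw times will be tested for a treatment-by-object interaction, followed by separate tests for each object. Increased familiar exploration will favour forgetting, whereas decreased novel exploration may indicate changed novelty processing or salience.

Inactivation. Dorsal inactivation can disrupt one-minute recognition, so we will not presume that the task is independent of the hippocampus. A counterbalanced ventral muscimol condition will use 250 ng per side, since 500 ng risks nonspecific effects. If only disinhibition impairs performance, we will consider disruption of connected areas, including the dorsal hippocampus.

Interpretation. We will favour a memory account only if the deficit persists without signs or reduced sampling. Otherwise, we will report impaired novelty preference with those confounds, without claiming that seizures caused it.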